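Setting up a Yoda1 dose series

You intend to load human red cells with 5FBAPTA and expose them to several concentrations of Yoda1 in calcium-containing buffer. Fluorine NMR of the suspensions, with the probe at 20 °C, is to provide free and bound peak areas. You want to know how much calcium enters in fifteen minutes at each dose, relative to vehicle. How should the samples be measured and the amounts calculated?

Change the probe temperature to 37 °C and measure washed lysates. Drug-induced calcium entry in human red cells gives rise to a broad peak near 7.3 ppm in addition to the familiar pair. It grows as free chelator falls, but you will not see it at 20 °C. In a warm lysate its area is about half that of the ordinary complex, so a two-peak analysis passes over about a third of the calcium-dependent signal. A tidy pair of peaks in a cool spectrum is therefore no reason to skip these steps.

1. Wash the cells in calcium-free saline when the exposure ends. Extracellular calcium-bound chelator gives an interfering peak near 5.5 ppm, and washing reduces it.
2. Freeze and thaw the cells. Expect signal-to-noise to improve about twofold, and the broad peak to be easier to see.
3. Equilibrate at 37 °C and acquire fully relaxed spectra.
4. Compare each spectrum before and after baseline correction. If the correction flattens the region around 7.3 ppm, redo it with that region excluded from the baseline fit.
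5. Measure the areas at 0 ppm (free chelator, F), near 5.9 ppm (ordinary complex, B) and near 7.3 ppm (P).
6. Calculate the bound fraction as (B + P)/(F + B + P).
7. Find total chelator by adding a known quantity of its potassium salt to the lysate. Multiply the original total by the bound fraction to obtain chelated calcium.

State in your report that P was counted as calcium-bound. That choice provides a consistent measure of uptake, although it should not be presented as having proven better accuracy than the two-peak value. Avoid the shortcut of recording cool suspensions and multiplying the bound area by 1.5, since the proportion in warm lysates may not hold there. Put every Yoda1 dose and its vehicle control through all seven steps, and plot the differences in chelated calcium against dose.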